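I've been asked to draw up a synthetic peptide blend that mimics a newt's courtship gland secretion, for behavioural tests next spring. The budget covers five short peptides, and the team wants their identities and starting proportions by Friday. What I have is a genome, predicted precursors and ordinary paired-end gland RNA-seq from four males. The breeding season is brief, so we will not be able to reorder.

The recipe depends entirely on my abundance estimates. If I use whole-transcript TPM, a gene with a heavily read, long 3′ UTR and a nearly empty coding region could become our main ingredient, although males barely produce its peptide. A failed behavioural test would then tell us very little.

So I'll base the order on coding coverage. After spliced genome alignment and a check of the coding boundaries, I'll total the aligned bases in each coding region and divide by its length, sharing ambiguous reads and counting mate overlaps once. I'll rescale those depths to sum to a million across all coding genes per male, then average.

Before choosing five, I want to see the coverage tracks of the contenders and anything that changed rank sharply. Each ingredient needs reads over its mature peptide, and none gets in on UTR signal.

The coding values give only provisional molar proportions. This correction has little validation, and translation, processing and stability could all shift the real mixture. I'll request mass spectrometry of some secretion before we order.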